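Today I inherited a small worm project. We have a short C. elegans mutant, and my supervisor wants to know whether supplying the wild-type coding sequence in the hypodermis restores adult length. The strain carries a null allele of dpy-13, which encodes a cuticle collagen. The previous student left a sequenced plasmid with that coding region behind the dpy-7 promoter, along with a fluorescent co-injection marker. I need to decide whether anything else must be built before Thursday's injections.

Is there any reason to change the promoter? I would worry if the cargo were a Smad. With that kind of signaling protein, dpy-7 or rol-6 can give no length rescue despite being active in the hypodermis, possibly because their output rises and falls with the molts. I would then start with elt-3 and try combinations with pharyngeal drivers before excluding the tissue. Even that preference is inconsistent across labs and would need a side-by-side check.

My cargo, though, is itself a cuticle collagen. It is normally made in hypodermal pulses as each cuticle is built, so a collagen promoter suits it. The existing plasmid is a sensible choice, and nothing needs recloning.

I will inject it with the marker on Thursday and establish several lines from fluorescent larvae. Once synchronized animals are all laying, I will measure carriers and their non-transgenic siblings, with wild type as a reference. Percentage gain is 100 × (carrier mean / sibling mean − 1). A consistent return toward normal length will answer my supervisor's question.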